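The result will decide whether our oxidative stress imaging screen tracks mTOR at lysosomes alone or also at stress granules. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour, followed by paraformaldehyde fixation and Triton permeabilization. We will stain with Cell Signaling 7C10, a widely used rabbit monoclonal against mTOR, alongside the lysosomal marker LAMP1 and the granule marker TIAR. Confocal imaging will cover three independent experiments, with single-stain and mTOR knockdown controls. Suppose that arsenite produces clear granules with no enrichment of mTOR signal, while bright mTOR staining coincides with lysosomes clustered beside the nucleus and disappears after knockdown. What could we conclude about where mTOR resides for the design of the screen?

Signal that overlaps LAMP1 and disappears after knockdown is very probably mTOR, and the single stains address bleed-through. Could perinuclear crowding create accidental overlap? It could inflate it, but lysosomes are an established mTOR docking site, so I see little reason to doubt that pool. Does serum starvation undermine the comparison? It removes growth factors, whereas lysosomal recruitment depends mainly on amino acids, and clear TIAR granules show that the stress worked.

Does a lack of granule staining then mean a lack of mTOR? That follows only if the antibody sees the protein equally well in both places. A monoclonal such as 7C10 reads one epitope. At lysosomes, mTOR sits in an assembled complex facing the cytosol. In granules it could have different partners or a different conformation, within a dense network of RNA and protein that paraformaldehyde crosslinks. Triton opens membranes but does not undo those crosslinks. One epitope could therefore be exposed at lysosomes and hidden in granules.

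Would the controls reveal that? Knockdown shows that the visible signal is specific, but an invisible pool looks identical before and after depletion. TIAR staining shows that antibodies can reach an abundant granule protein, without establishing access to this site on mTOR. Three repeats would reproduce the same blind spot. Exposure set for bright lysosomes could further obscure a faint pool, though greater exposure cannot recover a masked epitope.

I would conclude with confidence that the mTOR detected by 7C10 is concentrated at lysosomes, while leaving granule residence unresolved. I cannot say that a hidden pool exists, but the risk is too substantial to justify a lysosome-only screen. Before narrowing it, I would repeat the arsenite comparison with a knockdown-validated antibody against a different region of mTOR and image endogenously tagged mTOR, which needs no epitope access. Keep the granule readout unless both also show no enrichment.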